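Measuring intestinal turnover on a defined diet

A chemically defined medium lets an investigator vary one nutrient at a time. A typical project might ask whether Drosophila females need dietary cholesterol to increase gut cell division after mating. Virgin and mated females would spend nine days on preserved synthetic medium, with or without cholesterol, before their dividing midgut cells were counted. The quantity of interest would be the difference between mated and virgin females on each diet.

Knowing what went into a medium does not tell you the state of its surface after flies have lived on it. On one facility's cornmeal, malt and syrup food, vials of virgin Drosophila females repeatedly form a mucous film despite preservatives, and this probably elevates renewal. Whether synthetic media behave alike is an open question. If they do, high virgin counts on one diet could be mistaken for a nutrient requirement.

Keep several vials of all four combinations for nine days under the intended conditions, and record film daily. Clean surfaces call for no change.

Where film forms, compare the existing medium with one containing more Nipagin, in every group and with solvent held constant. For the cornmeal food, doubling to 3 g per litre of water is workable, which offers a starting point for a test. Score film and division with vials as replicates. Check survival, egg laying and division in clean mated vials for effects of the preservative itself. If film persists or such effects arise, try fresh original medium every one or two days and reinspect. If film and virgin counts both decline without side effects, use the modified medium throughout.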